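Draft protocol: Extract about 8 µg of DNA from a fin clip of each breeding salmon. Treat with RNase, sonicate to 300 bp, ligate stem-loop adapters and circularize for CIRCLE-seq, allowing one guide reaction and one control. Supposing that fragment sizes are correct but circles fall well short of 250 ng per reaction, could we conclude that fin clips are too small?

Comments: That conclusion judges the sample by a single way of processing it. Output reflects both what goes in and what fraction survives, so a wasteful step can masquerade as insufficient material. Here survival requires adapters on both ends, and sonication may leave ends that ligate badly, which sizing wouldn't reveal. You could reject adequate clips.

Circle yield can depend heavily on fragmentation. Limited evidence with mouse DNA puts enzymatic recovery near 7%, against the nominal 1% for sonication. Salmon needs its own check:

1. Put spare fin DNA in EDTA-free buffer, and find the enzymatic digestion time that gives 300 bp.
2. Carry 3.5–4 µg through circularization and linear DNA removal, beside an equal sonicated portion.
3. Divide circle mass by input mass.
4. Take more tissue only if 500 ng divided by the better recovery exceeds what a clip supplies.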